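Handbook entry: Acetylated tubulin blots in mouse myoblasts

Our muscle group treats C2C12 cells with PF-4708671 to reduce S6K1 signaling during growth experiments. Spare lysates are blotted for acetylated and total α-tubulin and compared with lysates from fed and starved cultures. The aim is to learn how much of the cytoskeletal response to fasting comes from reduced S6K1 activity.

These bands arise from different kinase states, since fasting lowers S6K1 Thr389 phosphorylation while the drug raises it and blocks catalysis.

1. Keep a starved group, because the drug cannot substitute for it.
2. Probe phospho-S6, phospho-Thr389 and their totals to establish inhibition and kinase state, respectively.
3. Compare acetylated-to-total tubulin with vehicle across doses. Anticipate a decline, possibly from losing dephosphorylated S6K1, but verify it because the evidence comes from one human line.
4. Avoid crediting a decline to activity alone, because non-catalytic functions may also suffer.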